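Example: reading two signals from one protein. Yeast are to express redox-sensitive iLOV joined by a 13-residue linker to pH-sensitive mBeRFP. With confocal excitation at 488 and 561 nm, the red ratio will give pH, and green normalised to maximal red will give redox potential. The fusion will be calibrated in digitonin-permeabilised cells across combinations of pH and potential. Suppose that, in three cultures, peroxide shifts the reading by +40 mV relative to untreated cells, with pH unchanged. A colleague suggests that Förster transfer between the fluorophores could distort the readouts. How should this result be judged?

A ratiometric sensor works by comparing its signals in a sample with those it gives under known conditions. The two fluorophores need not be optically independent, provided that each combination of pH and potential gives a distinguishable, reproducible pair of readings.

Förster transfer is physically plausible here. A 13-residue linker can hold the domains within a few nanometres, and iLOV emission overlaps the absorption of mBeRFP to some extent. Transfer would take some intensity from green and add some to the red excited at 488 nm. Because iLOV dims on reduction, that contribution could vary with potential, and because mBeRFP absorption depends on pH, the loss of green could vary with pH.

For this to falsify the result, however, the transfer would have to differ between calibration and measurement. That would be a concern if the standards were the two separate proteins. Here the standard is the same fusion, with the same linker, inside yeast, and it is measured across combinations of both variables. Whatever transfer occurs at a given pH and potential is already built into the calibration, including any effect of redox state on the red ratio. Transfer within one molecule is also independent of expression level. It might narrow the dynamic range, but it does not introduce an uncorrected offset.

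The unchanged pH makes the comparison simpler still, since treated and untreated cells are read along the same calibration curve. Oxidation of iLOV by peroxide is also the expected direction of response.

The result should be accepted as an oxidising shift of about 40 mV in the potential sensed by the probe, with no detectable pH change, and reported with the variation among the three cultures and the calibration uncertainty. The colleague may well be right that transfer occurs, but no additional correction or redesign of the linker is needed.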